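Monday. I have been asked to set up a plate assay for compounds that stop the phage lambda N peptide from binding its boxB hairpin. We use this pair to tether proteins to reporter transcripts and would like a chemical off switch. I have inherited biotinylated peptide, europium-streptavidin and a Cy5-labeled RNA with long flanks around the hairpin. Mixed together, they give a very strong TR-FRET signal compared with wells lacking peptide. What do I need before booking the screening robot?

First I need to know whether the signal depends on the binding site. A basic peptide can stick to RNA in many places, and leaving out the peptide removes that binding along with the specific kind. With Tat and TAR, streptavidin detection can give a bright signal that competitors barely reduce. If mine behaves that way, real inhibitors will look inactive. Clustering on streptavidin is only a possible explanation, and the evidence covers one pair in one buffer, so I must test ours.

I will order arginine-substituted peptide with and without tag, site-mutant RNA with and without Cy5, and both unlabeled wild-type partners. Since N recognizes the boxB loop, that is where my RNA mutation belongs.

For each well, I will calculate R = emission at 665 nm / emission at 615 nm. Either labeled mutant should pull R toward the no-peptide value, although the RNA mutant may leave some signal. Unlabeled wild types should compete, and unlabeled mutants should not.

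If the inherited reagents fail, I won't count on moving biotin to the RNA, since that keeps streptavidin in the well. I will try N-terminally FLAG-tagged peptide with a few native flanking residues, europium anti-FLAG and a short 5′-Cy5 hairpin, then repeat the tests. I will accept a dimmer signal if it passes.

Next I will cross-titrate the partners around 50 nM each. The antibody gets its own titration around 2.5 nM, because too much lowers the signal. Compounds get 30 minutes with the partners, then another 30 after antibody addition.

Using uninhibited and competitor-treated wells, I will calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| and book the robot once it exceeds 0.5.

Hits will go through a gel shift, tethered and untethered reporters, and a viability assay. I expect few to survive. Anything far more potent in cells than in the plate may have another target.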